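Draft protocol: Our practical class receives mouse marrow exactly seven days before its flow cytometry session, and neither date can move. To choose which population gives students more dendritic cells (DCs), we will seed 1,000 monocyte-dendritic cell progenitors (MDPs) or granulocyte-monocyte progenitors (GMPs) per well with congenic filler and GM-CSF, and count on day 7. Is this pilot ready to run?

Comments: Two populations share one deadline, which usually risks branding the slower one incapable. Indeed, MDP-derived DCs peak by about day 7, while GMP-derived DCs, mainly CD32b-positive, peak after the second week and need a three-week culture for maximum yield.

That lag produces a wrong answer only when the question concerns eventual capacity. Yours concerns what is available after exactly seven days, and cells arriving later are of no use to the class. The pilot is ready.

1. Seed both populations with 50,000 filler cells per well.
2. Renew half the GM-CSF medium on day 3 or 4.
3. Collect loose cells gently on day 7.
4. Choose the population giving more live, donor-marked CD11c+ MHC II-high cells, which should be the MDPs.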